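A blank lane seems to say that the protein α2δ1 doesn't associate with the receptor subunit used to pull it down. Yet an antibody to another part of α2δ1 can find it there. Sugars possibly obscure the first antibody's site.

Likewise, dim thioflavin T dye suggests that an amphipol polymer has stopped amyloid fibrils from forming, although electron microscopy shows plenty. The polymer may cover the dye's grooves. Each mistake treats one probe's silence as absence.

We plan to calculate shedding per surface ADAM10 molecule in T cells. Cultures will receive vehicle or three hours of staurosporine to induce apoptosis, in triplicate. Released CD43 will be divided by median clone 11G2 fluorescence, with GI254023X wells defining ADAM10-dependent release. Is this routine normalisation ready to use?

The denominator comes from a lone binding site, and will shrink if treatment hides it.

| Probe | Possible cover | False reading |
|---|---|---|
| α2δ1 antibody | Sugars | No association |
| Thioflavin T | Polymer | Few fibrils |
| 11G2 | Apoptotic membrane | Inflated activity per molecule |

Apoptosis nearly abolishes 11G2 staining of T cells while ADAM10-dependent shedding grows, probably because exposed phosphatidylserine tips the epitope toward the membrane. The clone cannot, unaided, compare abundance across these cultures.

Replace the denominator. Sort intact cells by annexin V binding, surface-biotinylate equal numbers on ice, and quantify captured mature ADAM10 on a denaturing blot. Until then, report CD43 release per cell.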